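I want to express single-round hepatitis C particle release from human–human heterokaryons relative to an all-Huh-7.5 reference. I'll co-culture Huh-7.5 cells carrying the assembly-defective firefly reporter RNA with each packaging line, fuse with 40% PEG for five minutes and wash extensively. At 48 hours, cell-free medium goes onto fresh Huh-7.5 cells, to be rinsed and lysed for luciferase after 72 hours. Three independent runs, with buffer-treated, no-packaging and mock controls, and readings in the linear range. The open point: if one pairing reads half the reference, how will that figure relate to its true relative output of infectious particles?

The reading depends on a short chain of events. Particles in the medium deliver reporter RNA to fresh Huh-7.5 cells, that RNA replicates, and luciferase accumulates. The recipients lack the packaging functions, so there is no further spread to magnify differences. Every pairing uses the same reporter and recipient cells, so the average light per successful infection should cancel in the ratio. At the low particle yields typical of heterokaryons, saturation of the recipients is unlikely.

One possible distortion is carryover of luciferase or reporter RNA from cells damaged by PEG. It would have to be a sizeable fraction of the signal to move a twofold difference. Firefly luciferase is not secreted and is unstable over days in culture, the recipients are rinsed, and the no-packaging control reveals transfer that does not depend on packaging. This should be minor when readings are well above that control.

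Another is that medium from one pairing could contain interferon or residual PEG that alters infection of the recipients. Extensive washing deals with PEG. Interferon would have to suppress the reporter by about half to explain the whole difference. That is possible in principle, but the RNA has been replicating in poorly responsive Huh-7.5 cells, only a minority of cells fuse, and the viral protease disables major induction pathways. Nothing given suggests an effect that large.

Packaging lines may also fuse with different efficiencies. That would change the number of particles actually released, however, so the assay would report it correctly. It matters only for a further claim about output per heterokaryon or the cause of the difference.

A background-subtracted reading of half the reference therefore indicates approximately half the output of infectious particles per culture at the 48-hour harvest, within the variation between runs, given equal medium and inoculum volumes.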